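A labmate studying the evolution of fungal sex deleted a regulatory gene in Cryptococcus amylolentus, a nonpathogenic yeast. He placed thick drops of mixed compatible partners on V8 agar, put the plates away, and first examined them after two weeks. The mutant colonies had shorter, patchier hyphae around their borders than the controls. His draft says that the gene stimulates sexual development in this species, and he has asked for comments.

His only observation is of a crowded border, long after onset. In C. neoformans, losing a repressor can produce filaments within about 8 hours but a thinner fringe later, so his conclusion could be backward. He should spread diluted, count-matched mixtures on thin V8 films, start watching before the controls filament, and compare filaments per microcolony in the sparse interior. Earlier, more abundant filaments indicate a repressor, while later, scarcer ones support his draft. Reports are mixed even for C. neoformans, so he should recalibrate the timing and check against parallel drops.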